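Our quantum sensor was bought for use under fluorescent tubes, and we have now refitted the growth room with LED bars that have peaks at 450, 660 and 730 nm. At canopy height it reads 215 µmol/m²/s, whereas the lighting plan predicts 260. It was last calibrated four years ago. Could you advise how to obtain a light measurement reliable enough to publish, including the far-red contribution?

Borrow or hire a recently calibrated spectroradiometer covering at least 400 to 800 nm. Your sensor largely excludes 730 nm, may under-read 660 nm and may have drifted.

1. Check whether the predicted 260 includes far-red, as that alone could explain the gap.
2. Warm the lights for 30 minutes, then measure at least nine positions at canopy height with the detector level.
3. Integrate photon flux separately over 400 to 700 nm and 700 to 750 nm.
4. Read your sensor alongside to get a correction factor, valid only for that spectrum.
5. Report both fluxes with their variation, the spectrum, red to far-red ratio with wavebands, photoperiod, instrument and calibration date.

Failing that, use a new LED-compatible sensor with separate PAR and far-red channels.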